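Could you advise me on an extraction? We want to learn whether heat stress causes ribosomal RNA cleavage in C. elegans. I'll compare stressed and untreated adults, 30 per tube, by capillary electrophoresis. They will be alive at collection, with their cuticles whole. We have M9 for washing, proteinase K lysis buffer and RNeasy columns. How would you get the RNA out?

Think about how long the sample will remain unprotected while you open it. Changes in that interval get credited to the living animal. Food analysts meet the same pattern when metronidazole, a drug, fades from refrigerated eggs by an unknown route, making contaminated eggs test clean.

Your error would be a false presence, because you are measuring breakdown products. RNA cut during slow cuticle digestion, probably by the worm's nucleases, would inflate cleavage in both groups and could bury a real difference.

Leave the proteinase K buffer out altogether. Incubation in it substantially degrades RNA, although the yield looks fine. Bead-milling intact worms gives as much RNA with essentially no damage. Start with a 5 mm steel bead in 350 µL of RLT plus 1% beta-mercaptoethanol. Add the washed worms, immediately mill twice for 2 minutes at 20–30 Hz, then clarify and purify. Before stressing any animals, confirm that three untreated pools give sharp ribosomal peaks and quality numbers of 8 or more.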